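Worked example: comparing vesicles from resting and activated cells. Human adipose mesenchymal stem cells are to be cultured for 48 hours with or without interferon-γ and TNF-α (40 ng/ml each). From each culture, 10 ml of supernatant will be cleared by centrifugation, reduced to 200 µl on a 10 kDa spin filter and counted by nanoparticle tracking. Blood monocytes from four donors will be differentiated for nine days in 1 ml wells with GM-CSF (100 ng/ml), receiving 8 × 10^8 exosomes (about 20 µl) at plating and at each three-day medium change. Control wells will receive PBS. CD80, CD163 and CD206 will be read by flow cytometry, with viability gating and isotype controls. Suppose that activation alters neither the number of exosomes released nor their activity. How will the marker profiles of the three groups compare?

With equal doses of equally active exosomes, the two vesicle groups should apparently match. However, a 10 kDa filter also retains interferon-γ and TNF-α, whose active forms are roughly 35 and 50 kDa. Concentrating fiftyfold and then diluting 20 µl into 1 ml restores up to 40 ng/ml of each. Even if only a tenth survives, monocytes repeatedly receive an active dose that the other groups lack.

The profiles will therefore differ. The activated preparation should give the highest CD80, probably with lower CD206 and low CD163, while the resting group stays closer to PBS. Size-exclusion purification and an identically processed cell-free cytokine control would expose this difference as cytokine carryover.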